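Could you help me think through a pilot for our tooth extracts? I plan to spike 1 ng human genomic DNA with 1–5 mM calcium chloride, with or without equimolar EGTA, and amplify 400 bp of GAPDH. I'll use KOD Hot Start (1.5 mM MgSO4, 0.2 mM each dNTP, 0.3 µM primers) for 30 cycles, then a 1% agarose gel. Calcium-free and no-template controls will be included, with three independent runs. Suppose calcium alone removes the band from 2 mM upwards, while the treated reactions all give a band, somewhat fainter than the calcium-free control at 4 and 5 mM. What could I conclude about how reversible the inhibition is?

Let's start with the magnesium budget. We have 1.5 mM, and the 0.8 mM total dNTP binds much of it, leaving roughly 0.7 mM free. Calcium at 2 mM or more outnumbers that, so competition at the polymerase makes sense.

Could EGTA take our magnesium too? It prefers calcium by roughly 100,000-fold or more, so at equimolar dosing it is almost entirely occupied. We would need to lose a few hundred micromolar magnesium to matter, and exchange removes only several micromolar. Even a 5% excess at 5 mM leaves 0.25 mM EGTA, which binds magnesium weakly and would take roughly 0.1 mM at most. That won't mask the rescue.

Could a plateau exaggerate recovery? We start with about 300 copies, and 30 perfect doublings give roughly 130 ng. In 50 µl, our primers could support about 4 µg, so we aren't exhausting them. Dropping from 2.0-fold to 1.95-fold per cycle would halve the band, so somewhat fainter means only slightly less efficient. That small loss could reflect added salt, slight dosing mismatch, or the protons released when EGTA binds calcium.

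We can therefore conclude that calcium inhibition is largely reversible by equimolar EGTA up to 5 mM, with amplification restored wherever calcium abolished it. The fainter bands at 4 and 5 mM show slightly incomplete recovery, without implying permanent damage. This applies to EGTA added before cycling, and for the tooth extracts we should match its dose approximately to their calcium content.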